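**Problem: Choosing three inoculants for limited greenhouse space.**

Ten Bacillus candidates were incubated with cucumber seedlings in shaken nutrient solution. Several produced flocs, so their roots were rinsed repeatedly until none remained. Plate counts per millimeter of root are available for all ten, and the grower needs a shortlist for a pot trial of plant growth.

**Cause:** Each count comes from whatever stayed on after rinsing. Floc formers can build thick biofilms that wash away, so repeated rinses may eliminate excellent colonizers from the shortlist.

**Remedy:** Repeat with two gentle dips for every candidate, imaging roots before and afterward. Also shake colonized seedlings with sterile partners in fresh medium for 48 hours, then count the bacteria on the partners' roots. Prefer that ranking if the two disagree and images show substantial stripping. Evidence is limited to one hydroponic lineage, and only the pots can establish a growth benefit.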